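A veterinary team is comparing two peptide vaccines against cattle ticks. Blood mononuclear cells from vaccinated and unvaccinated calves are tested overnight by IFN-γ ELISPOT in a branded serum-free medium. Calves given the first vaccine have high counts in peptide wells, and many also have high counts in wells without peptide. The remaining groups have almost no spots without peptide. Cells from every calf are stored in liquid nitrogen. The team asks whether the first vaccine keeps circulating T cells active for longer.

**Question 1. Why can't the existing plate answer the team's question?**

Every well contained a formulation that may include albumin or other proteins. The first vaccine could have primed cells that respond to one of its ingredients. Calves lacking those cells would have clean wells, so a difference between groups cannot distinguish stimulation in the plate from activation in the animal. Routine subtraction may also shortchange the first vaccine, because a cell responding to both medium and peptide is counted as background. The team should report the counts without yet inferring what the cells were doing in the blood.

**Question 2. Which experiment would help separate these explanations?**

The team should test the same cells in two media. The comparison medium is base RPMI supplemented with 2 mM glutamine, 0.1 mM nonessential amino acids, and customary sodium pyruvate and penicillin-streptomycin, with no serum, albumin or serum replacement. Support for this recipe is slim and comes from mouse splenocytes, so they must first verify overnight viability and positive-control responses with bovine cells.

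They should then thaw samples from all three groups and divide each between RPMI and the branded product. Repeating the branded condition controls for freezing. Cells are resuspended, peptides diluted and wells filled in the assigned medium. Both portions receive no peptide, irrelevant peptide and vaccine peptide in separate wells for at most 24 hours. The mouse starting values, 400,000 cells per well and 20 µg/mL peptide, may need adjustment.

**Question 3. What would each outcome mean?**

For every calf and medium, they should record background and calculate vaccine-peptide spots minus no-peptide spots. If background reappears only in the branded product while this difference survives in RPMI, it is medium-dependent, and all groups should be compared in RPMI. This would not identify the ingredient. If both measures fall away, they should recheck viability and the positive control. If background remains in both media, prolonged activation becomes more likely but needs independent evidence.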